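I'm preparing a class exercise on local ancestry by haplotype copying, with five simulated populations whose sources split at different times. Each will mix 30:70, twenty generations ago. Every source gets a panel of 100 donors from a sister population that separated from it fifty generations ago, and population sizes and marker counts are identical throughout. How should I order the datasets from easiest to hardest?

You are judging difficulty for a model that knows its sources through relatives, which can make divergence misleading. Across real populations, source Fst may say almost nothing about expected accuracy, probably because some very distinct pairs have only donors that resemble both alike. For that to scramble a ranking, though, donor quality has to vary between cases. You have given every source an equally close relative, and fixed the date and proportions too, so greater divergence should make the tracts easier to recognise.

Order the datasets by source Fst, highest first. Use the Weir–Cockerham estimator on the simulated source genotypes, summing numerators and denominators across sites before dividing, and start the class on the most divergent pair.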